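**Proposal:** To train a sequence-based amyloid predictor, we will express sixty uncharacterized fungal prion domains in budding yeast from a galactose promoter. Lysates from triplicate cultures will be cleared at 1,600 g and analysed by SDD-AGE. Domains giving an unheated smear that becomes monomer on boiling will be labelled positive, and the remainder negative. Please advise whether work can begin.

**Review:** My concern is the phrase "the remainder negative". One signature, taken from well-studied examples, decides every label with no appeal. Whenever some true cases lack such a signature, the errors pile up in their class. Pocket-finding software shows this: a score threshold set on soluble proteins dismisses many real drug-binding sites in membrane receptors.

Here the vulnerable class is the most resistant amyloids. They would enter the training set as negatives, and the predictor could learn to penalise the very sequences that form them.

Unfamiliar domains can form amyloid that dissolves only partly on boiling. Some of it migrates only after boiling, probably because heat fragments oversized assemblies. The evidence is one Sup35 ortholog, so the frequency is unknown, but the amendment needs no extra lanes. Before starting, specify seven minutes in 1% SDS and 50 mM DTT for both aliquots, and include the wells in the transfer. Leave samples with no migrating protein unlabelled until expression, clearing and transfer are checked. Label a polymer smear in either aliquot provisionally positive, whether or not it collapses, and seek support from thioflavin T staining and hexanediol resistance.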